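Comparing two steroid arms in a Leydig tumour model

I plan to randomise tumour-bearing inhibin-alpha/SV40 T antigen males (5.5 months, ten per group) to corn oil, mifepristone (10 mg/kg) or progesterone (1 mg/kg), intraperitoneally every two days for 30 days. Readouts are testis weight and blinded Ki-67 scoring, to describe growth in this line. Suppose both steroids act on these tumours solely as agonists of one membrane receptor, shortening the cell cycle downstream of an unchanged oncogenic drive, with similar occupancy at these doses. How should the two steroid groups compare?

Mifepristone is best known for antagonising the nuclear progesterone receptor, but here both steroids act only as agonists of the same membrane receptor. With similar occupancy, and assuming comparable efficacy, they deliver about the same signal, so the tenfold difference in dose does not predict a difference in effect.

In a transgenic line, a steroid could change growth by altering the inhibin-alpha promoter's output of T antigen. That would require the oncogenic drive to change, whereas you have specified that it stays constant and that the steroids act downstream, so it does not affect this comparison.

A shorter cell cycle sustained for 30 days should produce more tumour mass. Ki-67 will probably rise as well, although it reports the fraction of cells in cycle and may shift less than weight does. With ten mice per arm, expect some scatter between the steroid means.

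The mifepristone and progesterone groups should resemble each other, both having heavier testes and probably higher Ki-67 scores than the corn oil group.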